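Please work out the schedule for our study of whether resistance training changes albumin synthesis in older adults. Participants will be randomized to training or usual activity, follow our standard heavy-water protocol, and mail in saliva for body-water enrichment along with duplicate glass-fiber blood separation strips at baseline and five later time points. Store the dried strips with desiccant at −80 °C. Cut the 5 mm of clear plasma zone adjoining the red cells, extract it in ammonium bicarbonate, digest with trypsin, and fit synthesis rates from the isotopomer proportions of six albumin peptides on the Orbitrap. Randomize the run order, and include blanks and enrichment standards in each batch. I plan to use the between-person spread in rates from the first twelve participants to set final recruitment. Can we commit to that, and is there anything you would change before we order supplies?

My main hesitation is the move from a tube of plasma to a strip in the mail. Plasma from a tube is uniform, whereas proteins travel unevenly through glass fiber, and the 5 mm beside the red cells will vary with hematocrit, drop size and hemolysis. That would be serious if I were measuring albumin concentration. But I am measuring isotopomer proportions within each peptide, and I can see no plausible way for the strip to separate lightly deuterated albumin from unlabeled albumin. Some hemoglobin in the cut should barely matter against so abundant a protein.

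Could the label change in transit? The deuterium I am reading sits on carbon and should survive drying and extraction, while the exchangeable hydrogens wash out during digestion, just as they do with ordinary plasma. Warm mail could promote deamidation, which adds about one dalton, but those forms usually separate chromatographically, and an affected peptide should disagree with the other five. Saliva gives me each person's precursor enrichment, so uneven dosing is accounted for, and the standards and randomized run order cover instrument bias. With albumin turning over at a few percent a day, our usual sampling days need no adjustment for the strips.

I am less comfortable with the recruitment calculation. Even for normally distributed rates, a standard deviation from twelve people has a 95% interval of roughly 0.7 to 1.7 times the estimate, and sample size scales with its square. A luckily uniform first dozen could leave the trial well short of power. Combining the arms would also count any training effect as noise.

I will order the supplies and keep the collection schedule and laboratory method as written, analyzing the first twelve once their sixth samples arrive while enrollment continues. I will then set final recruitment from the upper 80% confidence limit of their pooled within-arm standard deviation, instead of the raw spread.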